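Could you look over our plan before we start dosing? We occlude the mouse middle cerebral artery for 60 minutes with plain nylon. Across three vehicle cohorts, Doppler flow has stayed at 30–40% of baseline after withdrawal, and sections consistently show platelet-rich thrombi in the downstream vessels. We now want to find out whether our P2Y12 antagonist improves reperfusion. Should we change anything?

Keep your model. Plain nylon can conceal an antiplatelet benefit when withdrawal alone restores most of the flow, and that is when coating it with collagen helps. Your controls already have a reproducible thrombotic deficit, so the antagonist has plenty of room to act.

Size the groups from your vehicle variance, randomize to drug or vehicle, and compare reflow blind as 100 × signal / preocclusion baseline. Drop animals with perforations or failed occlusions, while retaining those that simply reperfuse badly. At 48 hours, see whether neurological scores and swelling-corrected infarct volumes agree.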